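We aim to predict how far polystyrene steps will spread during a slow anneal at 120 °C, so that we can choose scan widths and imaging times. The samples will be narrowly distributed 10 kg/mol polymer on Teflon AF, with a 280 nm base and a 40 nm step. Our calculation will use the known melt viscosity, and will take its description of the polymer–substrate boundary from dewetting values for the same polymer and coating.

We will use the dewetting slip length b as planned. Borrowing it fails for long chains, where dewetting values reach about a hundred times the levelling plateau of roughly 350 nm. At 10 kg/mol on Teflon AF, however, the two methods agree, giving a few tens of nanometres.

The base plus half the step is h₀ = 300 nm, so b near 30 nm gives an approximate speed-up of 1 + 3b/h₀ = 1.3. We will divide the no-slip times by this factor, calculated from the dewetting value, to set our first imaging schedule.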